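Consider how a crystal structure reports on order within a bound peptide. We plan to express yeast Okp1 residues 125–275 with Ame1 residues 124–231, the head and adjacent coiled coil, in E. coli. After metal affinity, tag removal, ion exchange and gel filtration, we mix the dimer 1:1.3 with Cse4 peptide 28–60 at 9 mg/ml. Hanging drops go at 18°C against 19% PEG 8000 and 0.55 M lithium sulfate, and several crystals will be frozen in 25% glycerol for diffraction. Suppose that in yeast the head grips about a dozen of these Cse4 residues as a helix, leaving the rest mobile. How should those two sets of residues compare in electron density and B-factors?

Your map will average over all the copies in the crystal, so residues held in one position reinforce each other while mobile ones smear out. The question is whether your preparation preserves the grip found in yeast.

Trimming would matter if it removed part of the site or let the head unfold. You are keeping the head from both partners along with the coiled coil that supports it, so that seems unlikely. Metal affinity, tag removal and ion exchange all come before the peptide is added, and gel filtration selects for assembled dimer. Expression in E. coli omits yeast modifications, but nothing you describe makes binding depend on one.

The lithium sulfate does more than help crystallization, since it screens charges and sulfate can compete for the peptide's basic side chains. However, 9 mg/ml of a roughly 30 kDa dimer is about 0.3 mM, with peptide near 0.4 mM. Affinity would have to weaken to around a hundred micromolar to leave much of the site empty, and sulfate and PEG tend to favour hydrophobic burial. Glycerol is generally stabilizing, and a brief soak should wash out little peptide, particularly if you include some in the cryoprotectant.

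Finally, lattice contacts or a bridging sulfate could pin down a normally mobile residue, and freezing traps whichever conformations are present. That might order a few flanking residues, but is unlikely to give twenty of them a single shared conformation.

You should see continuous helical density for the gripped dozen, with clear buried side chains and B-factors similar to or somewhat above those of the neighbouring head residues. Density should fade and B-factors climb at either end of the helix. Most of the remaining twenty or so residues should have no interpretable density, so you will leave them unmodelled, with no B-factors to report, even though they are still in the crystal.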